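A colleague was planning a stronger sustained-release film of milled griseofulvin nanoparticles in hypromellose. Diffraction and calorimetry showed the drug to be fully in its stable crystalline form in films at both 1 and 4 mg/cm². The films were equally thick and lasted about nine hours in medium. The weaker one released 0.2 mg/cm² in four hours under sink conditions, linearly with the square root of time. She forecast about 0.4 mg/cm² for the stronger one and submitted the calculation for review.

Her forecast is reasonable, and she should proceed. The case in which extra loading can reduce released mass involves amorphous particles in a slowly disintegrating gel. Those particles can push the local concentration above crystalline solubility, after which drug probably precipitates within the film. Her particles are already the stable crystal, so their dissolution stops at saturation and does not create that excess.

The Higuchi model describes this kind of suspended solid. When drug content greatly exceeds solubility, released mass per area is approximately Q = √(2ADCt), where A is drug content per matrix volume, D is the diffusion coefficient, C is solubility in the matrix and t is time. At equal thickness, quadrupling the loading quadruples A and doubles Q. That gives 0.4 mg/cm², while the fraction released falls from 20% to 10%. This lower percentage is expected and gives no reason to change polymer.

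She should confirm the estimate with the routine release run, keeping sink conditions at the larger dose, because swelling and erosion make the model approximate.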